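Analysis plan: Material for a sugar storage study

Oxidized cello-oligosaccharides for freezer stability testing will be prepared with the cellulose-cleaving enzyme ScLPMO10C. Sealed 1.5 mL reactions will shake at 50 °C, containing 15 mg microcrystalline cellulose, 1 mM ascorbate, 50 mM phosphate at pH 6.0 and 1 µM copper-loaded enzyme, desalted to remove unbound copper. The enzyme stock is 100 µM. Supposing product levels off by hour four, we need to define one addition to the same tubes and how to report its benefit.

The addition will be ScLPMO10C alone. Under these conditions, this reaction stops because it lacks functioning enzyme, while cellulose and usable reducing power are still available. Replacing ascorbate, the apparent consumable, does not revive it. Supplying another 1 mM alongside fresh enzyme gives less product than the enzyme would give unaccompanied.

The work will proceed as follows.

1. Prepare replicate tubes for harvest at four hours and at 24 hours, using the same stocks.
2. At four hours, filter the early set and retain the filtrates as the baseline.
3. Add 15 µL of enzyme stock to each remaining tube, supplying approximately another 1 µM. Leave the original liquid in place, since it holds the reducing power, and add no ascorbate.
4. Reseal the tubes and shake them at 50 °C for 20 hours.
5. Filter, then quantify soluble oxidized products in both sets chromatographically against the same standards.
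6. Multiply each concentration by its reaction volume, 1.500 mL or 1.515 mL, to obtain the amount. Report the overnight gain as the mean final amount minus the mean baseline amount, with the variation among replicates.

Protein consumption will be reported beside yield. Each supplemented tube uses 3 nmol of enzyme in place of 1.5 nmol, and product will not necessarily rise in proportion. Storage aliquots will therefore be allocated from the measured final amount.

The value of a third enzyme dose is unsettled. Any proposal for one will require two readings confirming a new plateau, followed by replicate, equal-volume portions given buffer, enzyme, ascorbate or both at the initial doses. Gains over buffer after about 20 hours would decide the feed, with a single effective ingredient preferred unless the pair surpasses it. For the present study, we will add enzyme once and harvest at hour 24.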